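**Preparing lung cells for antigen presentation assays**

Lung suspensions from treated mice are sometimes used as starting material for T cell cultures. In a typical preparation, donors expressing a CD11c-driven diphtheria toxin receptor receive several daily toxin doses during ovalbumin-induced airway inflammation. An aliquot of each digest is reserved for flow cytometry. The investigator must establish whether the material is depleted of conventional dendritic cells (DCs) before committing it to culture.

A broad cytometry gate reports the sum of its subsets, so it can stay constant while its contents change greatly. During repeated CD11c-directed depletion in inflamed lung, CD64+ inflammatory DCs can accumulate above control levels and wholly offset conventional DC loss. Neither MHCII+CD11c+ nor CD11b+ counts then decline, and a check based on either would reject properly depleted material. Assess the preparation by subset.

1. **Prepare matched controls.** Wild-type donors must receive the same challenge and toxin.
2. **Stain for subsets.** Add XCR1, CD11b, Mgl2, CD64 and CD26 to MHCII, CD11c and markers for viability, macrophages and plasmacytoid DCs. Include counting beads.
3. **Exclude macrophages.** Use combinations such as MerTK with CD64. Removing all CD64+ events would hide inflammatory DCs that will still enter the culture.
4. **Resolve the DCs.** Gate XCR1+ cDC1s. Partition CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then identify Mgl2+ cDC2s. Set thresholds on inflamed controls, as some inflammatory DCs express a little Mgl2.
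5. **Quantify each population.** Plot absolute numbers and proportions beside the totals. Depletion equals 1 − (mean treated count / mean control count). The cDC1 and Mgl2+ cDC2 values decide the outcome.
6. **Reconcile the totals.** Changes in non-overlapping subsets, including unclassified cells, must sum to the parent gate's change. Conventional losses balanced by inflammatory gains indicate masking.
7. **Confirm toxin activity.** Suspect failure if cDC1s, plasmacytoid DCs and alveolar macrophages persist. Interstitial macrophages may be spared.

Label successful preparations as having altered DC composition and fewer alveolar macrophages, since either change could affect the culture.

Evidence for masking is confined to one strain and time point in fungal airway allergy. Step 6 shows whether it also occurs with ovalbumin. It should not be presumed in resting tissue, after one dose or with other drivers, and Mgl2-directed depletion can lower total DC numbers.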